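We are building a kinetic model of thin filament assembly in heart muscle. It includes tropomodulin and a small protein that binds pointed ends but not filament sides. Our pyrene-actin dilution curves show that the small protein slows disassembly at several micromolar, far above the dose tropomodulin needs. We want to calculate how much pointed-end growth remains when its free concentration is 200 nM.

Suppose a fraction c/(K + c) of ends is occupied at concentration c, and occupancy removes a fraction A of an end's activity. Fluorescence sums over all ends, so the relative rate is

r = 1 − A·c/(K + c).

Dilution curves come from departing subunits, so their K describes protection against loss. Your model needs K for blocking arrivals, which can be a hundredfold or more lower. For illustration, with A = 1 and c = 200 nM, K = 5 µM leaves 96% of growth, whereas K = 50 nM leaves 20%.

Therefore, measure growth. Incubate seeds (0.8 µM F-actin, 8 nM capping protein) with the protein, titrating from low nanomolar to micromolar until the midpoint is bracketed. Add 2 µM actin monomers (8% pyrene-labeled) in polymerization buffer. Divide initial slopes by the slope without candidate, fit A and K, and evaluate r at 200 nM. Repeat for tropomodulin.

Enter K as an apparent dissociation constant, pending direct binding measurements. The large gap is known from only one protein family in vitro, so no conversion factor can replace this titration.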